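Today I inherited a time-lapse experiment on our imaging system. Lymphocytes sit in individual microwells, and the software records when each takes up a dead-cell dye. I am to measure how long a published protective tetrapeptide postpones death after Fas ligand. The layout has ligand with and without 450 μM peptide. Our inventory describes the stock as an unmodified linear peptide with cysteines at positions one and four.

A quick run could show earlier death with peptide, and I might wrongly report that the motif sensitizes cells to Fas. The stock could be killing them by itself. Unmodified means free ends, and a peptide with terminal cysteines can be severely damaging in that form even though it protects when acetylated and amidated. Watching single cells does not change that chemistry.

I need the synthesis certificate beside the original methods. If it shows H- and -OH, I will order the doubly capped version and treat the present stock as probably toxic at 450 μM.

Little has been documented about how strong this effect is, so my first movie will have no ligand. It will follow untreated cells and both forms at 10 to 600 μM, in the same chambers and medium, for the full duration. I will keep doses where survival is at least about 90% of untreated.

Only then will I add reduced, capped peptide with ligand, matching reductant throughout. I also want parallel ATP measurements, because cells that exclude dye may still be dying.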